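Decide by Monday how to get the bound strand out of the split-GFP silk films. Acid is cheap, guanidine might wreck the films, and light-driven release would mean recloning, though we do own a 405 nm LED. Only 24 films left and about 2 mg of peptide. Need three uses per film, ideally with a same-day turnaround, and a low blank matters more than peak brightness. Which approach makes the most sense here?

Go with acid, which is quick and less likely to damage silk. Skip recloning for now.

- Before Monday, cut up two films and run three full cycles, keeping an unstripped control.
- Try 0.1 M glycine at pH 2.2 for three 5-minute washes, then neutralize for 30 minutes.
- Read the blank at neutral pH, and again after a peptide-free incubation, since acid quenches GFP even when the strand stays bound.
- Reload with 5 to 10 µM peptide and time the recovery. At 200 µL per use, 2 mg is ample.

If the blank stays above roughly 10% of the signal, try 6 M guanidine for a few minutes on an offcut. If the sensor is held only by a His tag, acid will strip it too, so it needs covalent attachment first.

Positively charged supports may block GFP's emptied pocket, though plain silk probably won't. If reloaded films stay dark, test 1.0 to 1.25 M NaCl during both stripping and neutralization to screen that attraction, and recheck the blank.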